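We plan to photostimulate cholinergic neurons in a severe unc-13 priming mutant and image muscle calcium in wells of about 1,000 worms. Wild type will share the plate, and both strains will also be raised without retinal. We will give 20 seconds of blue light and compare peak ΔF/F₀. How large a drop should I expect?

Most people would worry about light artefacts, but your retinal-free wells will reveal those. My concern is that you are judging a process by the maximum of something it triggers. If a little input can produce full output, large losses go unseen. Old mice, for instance, can produce nearly youthful inner-ear sound emissions despite losing many of the cells responsible, possibly because the survivors suffice.

Your emission is the calcium peak, and you may see no drop at all. Even with evoked currents nearly absent, it can be normal, probably because muscle grows more excitable. You would wrongly infer intact release.

Priming defects show instead as earlier fatigue, and your recording ends before that. Extend the light to 120 seconds, subtract its offset and scale each trace to its own peak. In three or more independent replicates, expect the mutant to sink below wild type after roughly 20–25 seconds, and score that decline.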